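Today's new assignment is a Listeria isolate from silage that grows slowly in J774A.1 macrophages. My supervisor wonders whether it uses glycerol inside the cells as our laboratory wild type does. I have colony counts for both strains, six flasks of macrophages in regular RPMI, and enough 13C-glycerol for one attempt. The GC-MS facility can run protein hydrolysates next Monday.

I must wash the glucose away at infection and keep it out until harvest. The flasks can stay in regular RPMI until then. Afterwards they get glucose-free RPMI with 20 mM [U-13C3]glycerol and 2 mM glutamine, for only about six hours.

I am tempted to leave a little sugar for the macrophages, but just 2.5 mM can wipe out labelling on both sides. I would have handsome monolayers and two strains that appeared to ignore glycerol. The short incubation will have to protect the cells instead.

That warning has little evidence behind it, so each strain also gets a flask with tracer plus glucose. Those will double as my comparisons for viability and colony counts.

I will submit host and bacterial protein separately and ask for enrichments corrected for natural abundance, especially triply labelled aspartate, since Listeria makes aspartate itself. If the host and wild type take up label and the silage isolate does not, a strain difference is plausible. If everything is blank, I will record a probable delivery failure.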